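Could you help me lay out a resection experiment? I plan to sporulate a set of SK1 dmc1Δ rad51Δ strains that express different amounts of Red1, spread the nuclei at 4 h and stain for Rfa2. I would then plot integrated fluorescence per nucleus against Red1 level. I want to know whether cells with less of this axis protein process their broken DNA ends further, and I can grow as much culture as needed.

Use some of that culture for DNA, because the resection comparison should come from a Southern blot. In this background, Rfa2 forms large clumps in DAPI-poor areas alongside the usual foci and tracks, and lowering Red1 makes them more frequent. Clumps are common even in rad50S cells, which make breaks but cannot resect them. Your plot could therefore slope without any change in tract length.

1. Harvest cells for DNA at 0 h and through meiosis, including 4 h, from the cultures you will use for spreads.
2. Cut the DNA, blot it and probe a hotspot such as CCT6. Look for smearing of the break band and for bands above the parental band. These upper bands appear when resection runs through restriction sites and stops them from being cut.
3. For each sample, calculate (upper-band signal ÷ total lane signal) minus the value of that ratio at 0 h.
4. Determine break levels separately for each Red1 dosage. Resected DNA reflects both how many breaks form and how far each is resected, and low Red1 can reduce the first while increasing the second.
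5. Stain the spreads for Zip1 as well as Rfa2 and DNA. Process a matched rad50S strain alongside them to see what appears without resection.
6. On coded slides, examine at least 100 stage-matched, Zip1-positive nuclei per strain. Record clumps separately from foci and tracks, and give the percentage of nuclei containing them. Zip1 polycomplexes are different structures and should not be counted as clumps.
7. If you still want intensities and clumps are common, try masking them first, and show both masked and unmasked values. Masking is unproven as a resection assay and would lose real signal if the clumps hold any resected DNA.

Make the main figure the blot measurement against Red1 level, with break levels beside it, and present clump frequency as its own result.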